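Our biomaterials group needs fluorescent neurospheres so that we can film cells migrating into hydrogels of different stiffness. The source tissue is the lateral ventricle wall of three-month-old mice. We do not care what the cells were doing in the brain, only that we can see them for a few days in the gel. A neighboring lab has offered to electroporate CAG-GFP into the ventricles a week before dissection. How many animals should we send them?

The usual calculation multiplies sphere yield by transfection efficiency, but it wrongly assumes that sphere founders take up their share of plasmid. In an adult ventricle, the DNA goes mainly to cells of the ependymal layer and essentially bypasses the lineage that makes spheres. Even a ubiquitous promoter such as CAG cannot light up a cell it never enters. You would probably harvest a normal crop of dark spheres, plus green clumps that stop at 5-10 cells and later vanish.

Because your question concerns culture alone, skip the surgery. Grow spheres from untreated mice, dissociate them and transfect the cells directly with CAG-GFP. Let spheres re-form, choose fluorescent ones above a diameter fixed in advance, and passage a sample to check that they self-renew. Embed them promptly, since plasmid dilutes as cells divide.

If you later need cells marked inside the animal, use tamoxifen in GFAP-CreERT2 reporter mice. Measure the labeled fraction in about three animals, then divide the number of spheres you need by that fraction times the yield per mouse.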